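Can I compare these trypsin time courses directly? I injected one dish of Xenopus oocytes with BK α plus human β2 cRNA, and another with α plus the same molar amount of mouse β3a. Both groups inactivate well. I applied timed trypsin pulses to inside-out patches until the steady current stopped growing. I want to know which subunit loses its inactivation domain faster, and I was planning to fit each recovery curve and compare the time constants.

Yes, your plan is sound. Equal cRNA doses become misleading when these two subunits compete for channels inside one oocyte. There, an equimolar mix looks essentially like β2, even though β3a expresses well by itself. You would then need a 4- to 24-fold β3a excess and a fitted factor relating injected to effective ratios. Each of your oocytes contains only one of the two, so there is no competition between them and no ratio to correct.

For every patch, divide steady current by its fully digested value to get f, and plot that against cumulative time in trypsin. Fit f = [1 − exp(−t/τ)]^n. The exponent reflects the need to remove every inactivation domain before a channel stops inactivating, so a value near four supports full occupancy.

Keep the enzyme concentration, solutions and voltage protocol identical between groups. Then compare the τ values, reporting their spread across patches. Expect β2 to digest roughly seven times more slowly than β3a.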